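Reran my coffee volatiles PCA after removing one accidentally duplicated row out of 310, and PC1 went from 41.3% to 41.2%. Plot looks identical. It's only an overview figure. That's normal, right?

Yes, that's completely normal. One row in 310 usually carries very little weight, so a shift of 0.1 percentage points is what you'd expect. Use the corrected version, update the percentages on the axes and the sample count in the caption, and carry on.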